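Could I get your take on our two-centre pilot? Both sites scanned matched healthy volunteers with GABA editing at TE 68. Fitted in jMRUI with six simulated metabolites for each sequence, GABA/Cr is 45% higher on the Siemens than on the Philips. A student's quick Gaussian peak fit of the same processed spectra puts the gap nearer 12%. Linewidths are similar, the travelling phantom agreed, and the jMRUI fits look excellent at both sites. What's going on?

I suspect most of the gap comes from signals that your basis sets don't model. At TE 68, co-edited macromolecules supply roughly half the 3.0 ppm peak, and beside it lies a feature at 3.2 ppm, often larger on Siemens. If you used default QUEST, GABA can broaden over both, inflating the Siemens values while fitting beautifully. A simple Gaussian fit largely ignores the 3.2 feature, and a phantom has no macromolecules, which would explain both observations.

I'd work in this order:

1. Overlay each site's mean data, GABA component, any background and residual. GABA spreading over 3.2 mainly on Siemens would support this explanation. Prefer a fit that leaves that feature in the residual.
2. Add a macromolecule component at 3.0 ppm to both bases, starting with a two-proton Gaussian about 14 Hz wide, and check that neither component now covers 3.2. Compare the sum, GABA+, since the split is unreliable. A gap falling towards 12% would largely settle it.
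3. Match the background handling, truncated points and linewidth constraints. Keep any background stiff so it doesn't take part of the peak.
4. Compare GABA and creatine separately against NAA. If creatine carries the gap, inspect its fit. Basis scaling errors are less likely if the phantom went through the same jMRUI pipeline.

If the gap persists, use one simple peak model, such as Gannet's, at both sites. A remaining difference near 12% is plausible between vendors, whose editing pulses co-edit different amounts of macromolecules, so report GABA+/Cr, include site as a covariate and balance your study groups within each centre.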